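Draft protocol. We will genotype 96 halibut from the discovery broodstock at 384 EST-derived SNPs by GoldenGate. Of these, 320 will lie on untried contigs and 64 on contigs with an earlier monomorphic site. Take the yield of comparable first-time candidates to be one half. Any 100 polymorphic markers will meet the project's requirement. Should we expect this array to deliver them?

Comments. Part of this list reuses evidence that has already supported a wrong call, and calls with a shared basis tend to fall together. Monomorphic contigs give about two-thirds of the normal yield when retried, probably because the same misleading reads underlie several sites. Contigs with failed assays suffer almost no such loss.

The penalty may well apply to these 64, costing about ten markers, but it cannot change the answer. The 320 untried contigs should supply about 160 by themselves, so the target would be comfortably met even if every retry were monomorphic. Proceed as drafted.

1. Order all 384 assays.
2. Genotype the 96 fish and inspect the clusters as usual.
3. Select 100 well-resolved polymorphic markers.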